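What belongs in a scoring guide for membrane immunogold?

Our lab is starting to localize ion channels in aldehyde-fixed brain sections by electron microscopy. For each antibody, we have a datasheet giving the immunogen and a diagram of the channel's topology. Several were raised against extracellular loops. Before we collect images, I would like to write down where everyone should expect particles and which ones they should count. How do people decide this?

Best answer: Determine the side experimentally for each antibody and preparation. Datasheets can mislead: K57/1 has an extracellular Kv4.2 immunogen but labels the cytoplasmic side in fixed rodent brain. That is one qualitative example, so test yours. Score both sides of cross-sectioned membranes in a permeabilized pilot, alongside an antibody against an intracellular region of the same channel. Confirm with peroxidase or both faces of freeze-fracture replicas. Unexpected labeling that matches the second antibody and disappears in knockout tissue should count as signal. Write your guide around the side you observe.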